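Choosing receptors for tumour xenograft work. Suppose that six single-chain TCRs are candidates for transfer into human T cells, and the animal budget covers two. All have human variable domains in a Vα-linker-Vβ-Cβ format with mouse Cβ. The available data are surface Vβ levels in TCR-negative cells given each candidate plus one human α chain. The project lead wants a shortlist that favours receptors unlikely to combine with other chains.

Do not rank on these data alone. A lone α can carry such receptors to the surface, whereas competing human β can remove most of that pairing, so usable candidates may look worst.

1. Silence each candidate by CDR3α point mutation. Verify surface expression without multimer binding when Cα is supplied, so that restored binding will indicate Vα replacement.
2. Express each mutant alone, with Cα, with parental α, and with parental α plus human β from another Vβ family. Stain for the candidate's Vβ and multimer. The last two conditions separate ability to pair from pairing under competition.
3. Test unsilenced candidates plus Cα, with and without unrelated α, to see how much intended binding survives.
4. Take candidates whose restored binding disappears with β into primary T cells, comparing mutant plus parental α with mutant plus Cα. Measure multimer binding and responses to pulsed peptide and processed antigen, because competition can hide functional hybrids.
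5. Where mispairing persists, add a Vα-linker disulfide, which reduces Vα replacement, and retest.

Assign the two animal slots only after the primary-cell results.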